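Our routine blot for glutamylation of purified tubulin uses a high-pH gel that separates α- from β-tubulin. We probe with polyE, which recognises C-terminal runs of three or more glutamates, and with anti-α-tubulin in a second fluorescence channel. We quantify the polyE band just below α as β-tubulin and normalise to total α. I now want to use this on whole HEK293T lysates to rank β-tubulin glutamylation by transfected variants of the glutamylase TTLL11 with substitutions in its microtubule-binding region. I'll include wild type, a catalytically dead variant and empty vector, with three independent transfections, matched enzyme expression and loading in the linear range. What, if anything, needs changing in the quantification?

The dead variant and empty vector establish background, matched expression controls enzyme dose, and linear loading prevents detector saturation. Total α is a reasonable denominator because α- and β-tubulin are present at about one to one.

The numerator depends on an additional assumption. With purified tubulin, the band below α can only reasonably be β. In a lysate, polyE can detect any protein carrying a suitable glutamate chain. Glutamylases can modify other acidic proteins, including nucleosome assembly proteins that migrate near tubulin. Whether TTLL11 produces such a band on this gel is unknown.

Tubulin's abundance might seem to settle the matter, since it makes up a few percent of cell protein. However, the signal counts modified chains. If 10% of β-tubulin carried them, a protein ten times scarcer but half modified would supply a third of the combined signal. Abundance therefore cannot exclude interference.

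Nor can the controls, because modification of another substrate would also disappear with dead enzyme or empty vector. The error need not be proportional across variants either. Substitutions that weaken microtubule binding could reduce tubulin modification while preserving, or even increasing, modification of soluble proteins. A severely impaired variant could then look nearly normal, changing the ranking. An overlapping anti-β signal would show only that β runs at that position, without identifying the protein carrying the glutamates.

The measurement therefore needs tubulin separated from the other substrates. Cycling through polymerisation could select for modification state, whereas TOG-domain affinity capture binds the tubulin body and should be largely indifferent to its tails.

Tubulin should be affinity-captured from each lysate after cold depolymerisation, then run on the existing gel, with the variants ranked by β-band polyE over total α in that recovered material.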